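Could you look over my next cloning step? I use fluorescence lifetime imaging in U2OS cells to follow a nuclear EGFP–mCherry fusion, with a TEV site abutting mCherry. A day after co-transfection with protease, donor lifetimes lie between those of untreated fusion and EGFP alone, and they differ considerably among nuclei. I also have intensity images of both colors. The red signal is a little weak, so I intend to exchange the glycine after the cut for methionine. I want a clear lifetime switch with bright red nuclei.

An intermediate lifetime arises when a nucleus contains both intact fusion, whose donor is quenched, and cleaved fusion, whose donor decays normally. Your nuclei probably still hold plenty of intact protein. A site pressed against a folded domain can stay largely uncut overnight, and methionine could erase most of your remaining response. Its tolerance in vitro is no guarantee where cutting is already slow. I would proceed in this order.

1. Convert lifetimes to efficiencies for each nucleus using E = 1 − τ(fusion)/τ(donor alone). Use amplitude-weighted lifetimes and exclude acceptor emission from the donor channel. Dividing E with protease by E without it gives R, the approximate share left uncut.

2. Run a protease plasmid dilution series. A continuing decline in R with dose, together with broad scatter, means that you are short of the plateau. With first-order cutting, a variant of relative rate f leaves R^f, so a roughly tenfold methionine penalty would reduce half cleavage to less than a tenth.

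3. Make the change that matters most. Leave glycine in place and add a charged stretch of about ten residues, for example a FLAG-containing spacer, ahead of mCherry. Expect much fuller cleavage with less protease.

4. Image the old and new fusions at an identical dose below saturation, where their difference will be visible.

5. Calibrate your green and red intensities against intact fusion, allowing for donor quenching. A rising donor-to-acceptor ratio suggests loss of released mCherry, and a proteasome inhibitor can probe the cause. The spacer may prevent this loss too.

6. Adopt the design if modest protease brings nearly every nucleus close to the donor-only lifetime while the calibrated ratio stays around one.

These expectations have a narrow experimental basis, and the degradation mechanism is tentative, so let the measurements on your own fusion decide.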